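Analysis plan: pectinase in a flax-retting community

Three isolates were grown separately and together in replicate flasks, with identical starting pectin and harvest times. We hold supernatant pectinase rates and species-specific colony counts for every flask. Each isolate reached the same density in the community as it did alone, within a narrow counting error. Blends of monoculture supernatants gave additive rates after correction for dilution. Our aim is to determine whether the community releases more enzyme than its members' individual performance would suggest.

Each isolate's final density is unchanged by its partners, and this settles the choice of expectation. Scaling by cell number goes wrong when a species becomes more or less abundant while its accumulated enzyme responds less than proportionally. For a saturating response with half-saturation density K, the scaled contribution is (K + n_mix)/(K + n_alone) times the correct one. With matching counts, that factor is one whatever the value of K. We will therefore use ordinary per-cell scaling, with no additional density series.

For each isolate, we will calculate q = monoculture rate/monoculture count. The expected community rate will be E = Σ(q × n_mix). This should agree closely with the sum of the three monoculture rates, which provides an arithmetic check.

The primary outcome will be the observed rate minus E. We will obtain its confidence interval by resampling whole flasks, keeping each rate paired with its counts. An interval wholly above zero will be reported as an apparent increase in secretion. Establishing a regulatory mechanism would require separate evidence.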